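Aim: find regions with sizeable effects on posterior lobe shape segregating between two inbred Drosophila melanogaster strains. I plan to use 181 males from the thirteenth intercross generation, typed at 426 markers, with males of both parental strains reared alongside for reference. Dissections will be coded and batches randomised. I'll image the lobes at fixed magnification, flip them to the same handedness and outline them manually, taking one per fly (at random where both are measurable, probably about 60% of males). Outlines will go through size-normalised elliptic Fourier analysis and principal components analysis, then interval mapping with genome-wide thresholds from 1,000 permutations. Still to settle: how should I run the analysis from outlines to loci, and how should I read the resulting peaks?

Measuring one lobe per male raises the possibility that peaks depend on the side chosen. However, both lobes share a genotype, and their differences should be small relative to segregating shape variation. After mirroring, random selection adds noise unrelated to genotype. Even if that noise were 10% of the variance, averaging both sides would only raise a locus explaining 20% to about 21%. This could move a borderline peak across the threshold, but would hardly affect sizeable ones.

Relatedness also deserves consideration, because unrestricted permutations treat males as exchangeable. This should matter little for a large, mixed intercross population. If the markers reveal distinct families, a kinship model with a matching threshold will accommodate them.

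The plan is sound for its aim. Close each outline with a consistent baseline, standardise orientation and starting point, and normalise for size. Retain enough harmonics to reproduce the outlines, run covariance-based PCA on the recombinants, and project the parents onto those axes. Choose the leading components before mapping and reconstruct their extreme shapes to interpret them. Calculate genotype probabilities on a map expanded for thirteen generations, fitting additive and dominance effects on the autosomes and treating the X as hemizygous. Permute each male's scores together, taking the maximum LOD across the genome and retained components for a 5% threshold. Then fit significant loci jointly and report 1.5- to 2-LOD intervals as approximate locations.

With 181 males, a locus explaining 20% of a component's variance should give a LOD of roughly 9, whereas one explaining 10% gives roughly 4, near the likely threshold. Read significant peaks as multigene regions affecting shape, possibly including shape changes linked to size. Their estimated effects will tend to be inflated, overlapping peaks for different components may represent one locus, and an absence of peaks does not exclude smaller effects.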